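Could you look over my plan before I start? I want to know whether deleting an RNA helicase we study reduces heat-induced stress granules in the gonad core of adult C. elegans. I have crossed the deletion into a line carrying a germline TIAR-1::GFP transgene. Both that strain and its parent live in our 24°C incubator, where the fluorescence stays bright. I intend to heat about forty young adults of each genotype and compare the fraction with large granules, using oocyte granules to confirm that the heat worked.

The change that matters most is to grow both strains at 20°C. Rearing at 24°C nearly abolishes large heat-induced core granules, so your parent strain would have almost no response for the deletion to reduce. Your check would not warn you, because warm-reared worms still make oocyte granules. They also induce an hsp-16.2 reporter.

1. See whether your transgene stays visible at 20°C. If it silences, use endogenously tagged TIAR-1 or stain for CGH-1.
2. Keep both genotypes fed at 20°C from hatching, and log the measured incubator temperature. Don't rely on moving older worms down the night before, since that may not reverse the effect.
3. About two days after plating L1s, pick mid-L4s and give them another 18–20 hours at 20°C.
4. Seal the seeded plates and place them in a 31°C water bath for three hours. Leave a plate of each genotype at 20°C.
5. Image straight away, because the granules dissolve over roughly four hours.
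6. Call each core large, small or none, using size cutoffs from pilot images of heated and unheated worms grown at 20°C. Ignore perinuclear P granules, and tally oocytes separately.

Before interpreting the deletion, confirm that roughly nine in ten heated parental animals have large core granules and that almost no unheated ones do. If only the oocytes respond, check the temperature log and genotype before adding heat. Loss of tiar-1 gives that same pattern with CGH-1 staining. Should you have to rear warm, expect large granules in fewer than one in ten animals, and add a positive control grown at 20°C.

The evidence for this effect is narrow, and its mechanism is unknown. You can check it in your parent strain by splitting a batch of eggs between the two incubators and heating the adults at the same stage.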